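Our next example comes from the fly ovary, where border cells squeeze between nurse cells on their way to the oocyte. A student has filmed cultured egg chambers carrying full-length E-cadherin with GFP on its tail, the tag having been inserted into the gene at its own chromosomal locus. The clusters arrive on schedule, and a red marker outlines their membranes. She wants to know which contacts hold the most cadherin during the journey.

Can she use these movies? Recall that trouble arises when tagged cadherin is overexpressed on top of the native supply. Surplus adhesion or surplus catenin-binding tails can stall cells, which is why such reporters should lose both the EC2–EC4 repeats and the tail. Her tag, however, sits in the endogenous gene, so there is no surplus. Truncating this protein would destroy the adhesion her cells need. She should keep it whole, outline contacts in the red channel, subtract background and compare mean GFP intensity among contact types over time.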